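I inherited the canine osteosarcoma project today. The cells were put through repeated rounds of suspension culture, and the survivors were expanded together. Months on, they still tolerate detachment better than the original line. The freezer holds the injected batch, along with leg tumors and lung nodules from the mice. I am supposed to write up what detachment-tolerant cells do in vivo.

I should compare the tolerant cells' share of the inoculum with their share of every lesion before writing anything. Lasting tolerance does not make the culture pure, and ordinary cells that slipped through could have made nearly all this tissue. First I need an inherited marker, so I will compare DNA content and copy number between the cultures, using dog lymphocytes as my diploid reference. Then I will count each population in each sample, excluding mouse cells. I can assign growth only to those I find. If nothing distinguishes them, I must leave the lesions' origin open.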